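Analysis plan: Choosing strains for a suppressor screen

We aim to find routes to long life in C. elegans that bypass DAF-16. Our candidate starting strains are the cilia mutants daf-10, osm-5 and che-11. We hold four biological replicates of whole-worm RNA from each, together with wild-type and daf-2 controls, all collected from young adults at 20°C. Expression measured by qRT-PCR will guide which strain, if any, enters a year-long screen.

Measure DAF-16-repressed targets alongside induced ones, and never classify a strain as DAF-16-independent because sod-3 and mtl-1 are flat. In daf-10 young adults, neither is induced even though longevity largely requires daf-16. Relying on them could commit the screen to the very pathway it should avoid.

1. The primary panel will comprise the repressed targets dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5. We expect roughly a quarter to a half of wild-type expression in daf-10.

2. The induced panel will comprise sodh-1, a less certain candidate, plus sod-3 and mtl-1, which should rise in the daf-2 control.

3. We will normalize to three reference genes, calculate log2 fold change as −ΔΔCt and average each panel separately. A coherent fall in the primary panel will flag possible activation, whatever the induced panel shows.

4. We will retain genes with additional regulators and establish their dependence through crosses. On identical bacteria, each cilia mutation will be tested in wild-type, daf-16 null and daf-12 null backgrounds, with double mutants compared against the matching single null. A change will count as DAF-16-dependent only if it shrinks without daf-16 and the interaction is significant in a two-way ANOVA on ΔCt.

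5. We will sequence RNA from uncharacterized strains and any with a flat panel. The markers derive mainly from one daf-10 allele at one age, and fewer than half may transfer. Raised and lowered genes will undergo separate hypergeometric tests against several independent DAF-16 lists, plus DAF-12 and pathogen-response lists. Chance overlap is nK/N for n changed genes, K targets and N measured genes. New markers will be confirmed by qRT-PCR.

6. We will measure lifespan in both null backgrounds, because expression does not establish function and whole-worm RNA can hide tissue-restricted induction. A strain will enter the screen only if its mutation still extends life without daf-16.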